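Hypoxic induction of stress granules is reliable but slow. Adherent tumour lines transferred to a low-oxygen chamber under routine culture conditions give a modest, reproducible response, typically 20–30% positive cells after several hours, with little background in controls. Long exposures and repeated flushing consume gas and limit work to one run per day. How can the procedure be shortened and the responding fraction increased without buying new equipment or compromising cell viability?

Check your medium for sodium pyruvate, which can suppress hypoxic granules. Many DMEM formulations contain 1 mM and DMEM/F12 about 0.5 mM. Rinse and switch to pyruvate-free, high-glucose DMEM with your usual serum an hour beforehand. One to two hours can then give granules in most glioblastoma cells. Other lines may differ, so pilot yours.

- Pre-equilibrate medium overnight in the sealed chamber for a final change at loading, because dissolved oxygen can take hours to clear.
- Keep it shallow, about 0.3 ml per well in a 24-well plate, with cells 70–80% confluent.
- For a modular chamber, flush at about 20 litres per minute for four minutes, then clamp. If it needs frequent reflushing, check the seal.
- If the response stays weak, lower the glucose, since 25 mM lets tumour cells maintain ATP through glycolysis. Supplement glucose-free, pyruvate-free DMEM to about 1 mM glucose. Use dialysed serum if available, since 10% ordinary serum adds roughly 0.5 mM.

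For the pilot, compare routine medium with pyruvate-free medium at 0, 1, 5 and 25 mM glucose in a single two-hour run, with a matching plate in air. Include 25 mM wells with 1 mM pyruvate restored. Fix immediately, as granules dissolve on reoxygenation, and return duplicate wells to complete medium to check viability at 24 hours. Choose the strongest response that leaves air controls quiet and survival intact, then try 60 and 90 minutes.

Lowering glucose makes the treatment combined oxygen and glucose restriction, so report it that way. If you need hypoxia alone, keep your usual glucose and rely on shallow, pre-equilibrated, pyruvate-free medium.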